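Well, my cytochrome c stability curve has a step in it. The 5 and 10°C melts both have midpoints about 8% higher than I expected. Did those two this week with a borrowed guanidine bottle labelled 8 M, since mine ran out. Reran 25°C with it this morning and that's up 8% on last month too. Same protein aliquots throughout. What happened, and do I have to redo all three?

The borrowed guanidine is almost certainly weaker than yours, about 7.4 M if yours was truly 8 M. The same shift at 25°C points to the bottle, and you probably needn't redo anything.

1. Measure its refractive index against your buffer and calculate the concentration with the Nozaki equation. Check any dregs or leftover samples from your old stock too, since yours could have been too strong.
2. Correct the concentrations and refit. Midpoints and m-values will change, but ΔG in water shouldn't, unless you fixed or shared m.
3. If no old solution survives, divide this week's concentrations by the ratio of your two 25°C midpoints to put everything on one relative scale.

If the corrected 25°C curves overlay, carry on. Otherwise, check the borrowed stock's pH and repeat with fresh, measured guanidine.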